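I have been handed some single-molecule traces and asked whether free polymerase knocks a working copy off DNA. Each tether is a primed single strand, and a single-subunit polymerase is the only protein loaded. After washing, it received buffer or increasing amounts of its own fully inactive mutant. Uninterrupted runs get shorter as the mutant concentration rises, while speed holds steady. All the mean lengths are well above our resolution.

I should read the shortening as displacement and fit it in the ordinary way. That calculation becomes unreliable at forks where added polymerase can bind and stabilize a helicase, reducing spontaneous stops and masking competition. These tethers carry only polymerase, so there is no helicase to stabilize. Merely replacing an enzyme that had already left would not shorten runs relative to buffer.

I will plot speed divided by mean run length against mutant concentration, using v/L = k₀ + k_ex·c. The intercept gives the spontaneous stopping rate, and the slope gives the displacement rate constant.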